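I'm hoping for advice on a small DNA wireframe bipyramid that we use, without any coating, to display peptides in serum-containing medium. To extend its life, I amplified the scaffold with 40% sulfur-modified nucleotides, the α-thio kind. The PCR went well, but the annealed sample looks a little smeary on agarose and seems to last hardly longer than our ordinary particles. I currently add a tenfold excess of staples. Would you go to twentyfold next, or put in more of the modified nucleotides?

I would do neither. Your scaffold is probably over-modified already, and misfolded particles are easy prey for nucleases. Assembly suffers by about 35% substitution, while amplification carries on well beyond that. Adding staples generally brings no visible improvement.

1. Remake the scaffold with one fifth of each nucleotide replaced, meaning 40 µM α-thio plus 160 µM ordinary dNTP. This change matters most.
2. Prepare 0, 10, 15 and 35% versions alongside it, since the best level for your shape and medium is uncertain.
3. Keep your tenfold staple excess. Image every batch as well as running gels, and reject any with more loose scaffold than the 0% sample.
4. Incubate dye-labelled versions in a single lot of serum, then add DNase. Divide donor brightness with acceptor by donor brightness without it, and subtract from one to get E. Survival is (E − E_digested)/(E_initial − E_digested), although this reflects only the region near the dyes.

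The winner will probably lie at 15–20%, where roughly twice as many particles last ten hours as with ordinary DNA.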